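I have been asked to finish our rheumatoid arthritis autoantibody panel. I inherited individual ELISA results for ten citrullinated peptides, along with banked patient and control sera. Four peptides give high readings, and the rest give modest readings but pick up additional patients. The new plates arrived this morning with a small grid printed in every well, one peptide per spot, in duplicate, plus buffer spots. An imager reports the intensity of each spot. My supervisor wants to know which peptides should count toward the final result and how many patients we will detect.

My instinct is to choose the peptides that together cover the most patients. Before I do, is there any reason that coverage would disappear with ten peptides in one well?

There would be if they had been blended into a single coating. Each peptide would then be scattered among nine others, and a serum would typically read lower than on its best peptide alone, even with antigen in excess. The likely explanation is that antibodies can no longer find a match for both arms. My six modest peptides would be the main casualties. Experience with small blends varies among labs, so if we ever make one, I will have to give it its own cutoff and compare it with separate wells on the same sera.

But these plates have one peptide per spot. Within a spot, every neighboring peptide is identical, and the imager reads that spot by itself. Nothing is being diluted, so I have no reason to restrict the panel to the strong four or to mark down the expected coverage. I will do the normal analysis.

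1. I will run patients and controls at one serum dilution with the same detection reagents, and reject damaged spots.
2. I will average the duplicates and subtract the buffer spots in the same well.
3. I will set a threshold for each peptide from the controls on these plates.
4. I will score a serum as positive when any included peptide passes, adjusting the thresholds to hold overall specificity at our target.
5. Starting with the most widely recognized peptide, I will add whichever contributes the most new patients at that specificity, until none helps.
6. I will lock the panel and test sera that played no part in choosing it.

The fraction of patients detected in that last set is the figure my supervisor gets.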